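A fly geneticist would naturally assume that a disabled neuron-silencing protein does nothing. That's why it goes into the controls. But larvae expressing it can follow pheromones less keenly, perhaps because of indirect toxicity. Take them as normal, and you underestimate how far the silenced larvae have fallen.

Someone measuring how bacteria capture non-infectious virus particles makes a similar bet, that particles missing the targeted coat protein won't bind. They do, probably by way of sugars, and subtracting them erases real capture. Each control lacks the intended activity but still moves the measurement the same way.

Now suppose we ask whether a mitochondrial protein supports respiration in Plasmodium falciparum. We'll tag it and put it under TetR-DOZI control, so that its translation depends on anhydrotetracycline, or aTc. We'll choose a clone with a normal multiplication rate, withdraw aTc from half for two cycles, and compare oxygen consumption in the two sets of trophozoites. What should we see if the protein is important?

You want to say a big fall, and we might get one. But our parasites on aTc correspond to those control larvae and blank particles: altered, and presumed unaffected. If they already respire poorly, the fall shrinks or vanishes, and we cross off the wrong protein. Transport can be impaired in such lines, probably because rescue is incomplete. Respiration is something we'd have to test.

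Remember that a TetR-DOZI line can multiply normally without functioning normally. Dividing one arm by the other removes whatever defect they share. So we bring in the unmodified parent, with and without aTc, match the stages, and record absolute oxygen consumption per parasite. We set each arm against the parent. If both sit equally far below it, we have an impaired line, and no grounds for calling normal protein levels unnecessary.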